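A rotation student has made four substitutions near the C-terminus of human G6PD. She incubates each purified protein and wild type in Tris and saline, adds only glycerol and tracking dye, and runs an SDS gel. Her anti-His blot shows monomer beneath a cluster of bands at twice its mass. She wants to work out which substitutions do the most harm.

The usual reasoning says that monomers are inactive, so more dimer is better. It wrongly assumes that surviving dimers work. Functional G6PD mostly dissociates during this run, whereas impaired structural NADP+ binding produces persistent, slow, poorly active dimers.

Such damage therefore moves signal from the monomer, M, into the highest of three dimer bands, D1. Measure each separately above background. Dividing by their sum cancels loading, giving F = D1/(D1 + D2 + D3 + M). An F above wild type, with diminished monomer, suggests harm. Findings elsewhere are inconsistent, so she should test that inference with activity measurements.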